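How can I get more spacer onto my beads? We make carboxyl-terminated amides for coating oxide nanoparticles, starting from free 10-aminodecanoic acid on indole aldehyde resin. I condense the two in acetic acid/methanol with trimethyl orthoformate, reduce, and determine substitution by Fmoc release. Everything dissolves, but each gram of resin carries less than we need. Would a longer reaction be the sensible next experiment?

First replace the orthoformate with a large excess of 3 Å molecular sieves. Odd as sieves look in so much acid, they can raise substitution roughly threefold. Orthoformate might consume amine or turn the aldehyde into its acetal, though neither explanation is established. The size of the gain is only lightly supported and may depend on chain length, so run your old conditions alongside.

Put 150 mg of resin (about 0.12 mmol), 5 g of sieve pellets and 5 mL of dry methanol in a 50 mL polypropylene tube. Pour in 2.4 mmol of your spacer, fully dissolved in 7.5 mL of glacial acetic acid. Shake the tube on its side for 18 hours at 37 °C.

Next, pour the resin suspension away from the pellets, recycling the liquid to recover stragglers. Only then add 3.6 mmol of NaBH3CN in 2.5 mL of dry methanol. Stir for 18 hours at room temperature, vented in a hood because hydrogen and HCN can escape. All liquids are cyanide waste.

Rinse away the pellet dust with methanol and dry to constant weight before your usual Fmoc protection and measurement.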